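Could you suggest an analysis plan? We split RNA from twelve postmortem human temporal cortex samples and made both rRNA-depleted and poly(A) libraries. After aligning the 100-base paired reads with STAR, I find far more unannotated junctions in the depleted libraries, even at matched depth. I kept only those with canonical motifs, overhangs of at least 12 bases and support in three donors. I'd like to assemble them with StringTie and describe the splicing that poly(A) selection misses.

Before assembling, check whether the aligner created that excess. An unspliced repeat read with a few mismatches can score better when split between two nearby copies, which invents an intron. Every donor carries those repeats, so such junctions can pass all three of your filters. Depleted brain libraries retain repeat-rich intronic RNA, and you should expect roughly five to eight times the affected share of spliced alignments.

1. Run EASTR on all 24 BAM files. It aligns 100-base windows around each junction's two splice sites. Where they are similar, it checks how often the matching segments occur in the genome and whether the joined exon ends also exist unspliced.
2. Remove alignments supporting flagged junctions, and screen your guide annotation too.
3. Confirm that the removals are overwhelmingly unannotated and score poorly in SpliceAI.
4. Report the flagged fraction for each preparation, recount distinct junctions, and then assemble.

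Only the remaining excess deserves a biological explanation. The screen has little experimental validation, so test any surviving junction on which your paper depends.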